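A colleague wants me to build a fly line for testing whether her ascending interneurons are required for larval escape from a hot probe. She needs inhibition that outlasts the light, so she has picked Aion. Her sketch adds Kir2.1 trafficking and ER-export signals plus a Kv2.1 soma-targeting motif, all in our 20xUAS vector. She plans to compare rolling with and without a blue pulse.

The copy number is what I most want to change. With those signals, 20xUAS Aion can weaken escape before any activation. Her comparison could still come out significant while understating the neurons' role. I would accept 20xUAS for validated KCR1 lines, but Aion goes into 5xUAS pUAST-attB. The attP2 site is a workable choice. I will not count on the mammalian soma motif helping in larvae.

Support for 5xUAS comes from a single neuron type, so our first test must be of retinal-fed, unlit larvae against driver-only and effector-only controls. Should they differ, I will block stray light, give 595 nm closing light, and test again. A lasting deficit means expression has to come down.

Then we can score rolling before opening, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing. GtACR1 under her driver will be the benchmark. I will keep the lowest expression that gives normal initial behavior, adequate inhibition, and recovery, adding UAS copies only if silencing stays weak with enough retinal and light.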